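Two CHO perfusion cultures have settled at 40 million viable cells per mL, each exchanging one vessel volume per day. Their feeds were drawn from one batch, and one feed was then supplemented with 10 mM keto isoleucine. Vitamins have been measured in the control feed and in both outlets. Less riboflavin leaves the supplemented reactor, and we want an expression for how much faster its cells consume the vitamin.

Follow the riboflavin from the mixing tank to the outlet.

The batch starts at concentration C0, which we take the control feed to retain. Keto isoleucine can deplete riboflavin in fresh, cell-free medium, so the supplemented feed loses some amount L and arrives at

Cin = C0 − L.

At 10 mM, L may exceed half of C0. That estimate is semi-quantitative and may not carry between formulations, so L must be measured. For thiamine, L is essentially zero even though adducts can form, so steady thiamine says nothing about riboflavin.

Inside the vessel, riboflavin flows out, enters cells or disappears chemically. Let D be the perfusion rate, Xv the viable cell density, q the uptake per cell and r the chemical loss per volume per day. At steady state,

D × Cin = D × Cout + q × Xv + r,

which gives

q = [D × (Cin − Cout) − r]/Xv.

Using the control's inlet and ignoring r gives instead

apparent q = q + (D × L + r)/Xv.

Every molecule lost chemically has been assigned to the cells. Suppose, for illustration, that C0 is 100 units, Cin is 40, Cout is 25 and r is negligible. The apparent drop is 75 and the true drop is 15. A lower outlet therefore need not mean faster uptake at all.

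The terms dictate the procedure.

1. Obtain Cin from each finished feed as delivered, using a labeled internal standard or standard addition to exclude ion suppression. Check pH, osmolality and keto acid concentration alongside it.
2. Hold cell-free media under storage, feed and culture conditions to set hold times and estimate r.
3. Compute q from each culture's own values.
4. If the feeds differ beyond assay variability, try late or separate addition with light excluded, or match their riboflavin. Confirm these untested remedies by assay.
5. Check the response with riboflavin restored, because even a correct q cannot distinguish a keto acid effect from a response to reduced supply.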